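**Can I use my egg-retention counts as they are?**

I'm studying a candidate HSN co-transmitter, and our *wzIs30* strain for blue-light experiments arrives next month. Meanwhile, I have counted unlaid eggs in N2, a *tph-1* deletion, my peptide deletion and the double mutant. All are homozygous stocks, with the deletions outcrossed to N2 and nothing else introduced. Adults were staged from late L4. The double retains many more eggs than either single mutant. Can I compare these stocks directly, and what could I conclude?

**Best answer:** The detail that matters is that your four stocks contain only the deletions on an N2 background. None has received *wzIs30*, so you can compare them directly.

People take extra care with that transgene because some homozygotes develop abnormal HSNs and retain eggs. A mutation may increase that susceptibility, in which case a transgenic control does not cancel the damage. They therefore mate transgene-homozygous males to matching nontransgenic hermaphrodites and examine the neurons of the daughters they assay. This will matter for next month's work, but it cannot explain your present counts. Your deletions should remain homozygous, since recessive effects would otherwise be hidden.

Complete the standard retention analysis as follows.

1. Confirm the genotypes, including both deletions in the double mutant.
2. Grow all four strains together at one temperature with ample food.
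3. Pick late L4s and score them after the same interval, such as 30 hours at 20 °C. Age matters because eggs accumulate over time.
4. Code the plates and choose adults without regard to how bloated they look.
5. Place each adult in its own drop of dilute bleach, let the body dissolve, and count the eggs, which their shells protect.
6. Repeat on separate days and plot every animal, with the mean and confidence interval for each genotype.
7. Compare the double with each single mutant, accounting for day and for multiple comparisons. To claim a more than additive effect, test the interaction between the two deletions.

If the pattern holds, report that losing both genes causes more retention than losing either alone. This is consistent with serotonin and the peptide making parallel contributions to egg laying. Retention alone does not show that the peptide comes from the HSNs or that the circuit developed normally, so address those questions with expression, anatomy and cell-specific rescue.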